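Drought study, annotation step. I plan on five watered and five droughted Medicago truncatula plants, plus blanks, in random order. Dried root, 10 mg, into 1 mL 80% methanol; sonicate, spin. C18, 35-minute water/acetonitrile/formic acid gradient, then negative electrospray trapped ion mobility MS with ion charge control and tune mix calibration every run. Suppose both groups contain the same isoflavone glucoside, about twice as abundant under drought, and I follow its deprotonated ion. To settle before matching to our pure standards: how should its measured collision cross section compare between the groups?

The calibration you rely on was established with tune mix, a clean solution of a few well-behaved ions. It assumes that each ion moves through the gas independently, at a position set by the balance of gas flow and electric field. A root extract is much more crowded, so the question is whether it still meets that condition.

The main risk is space charge. Too many ions in the trap distort the local field, broadening and shifting mobility peaks, and droughted roots could supply more of both your glucoside and its neighbours. To spoil a typical match, the shift would have to reach roughly 1–2%. However, your gradient spreads the extract over 35 minutes, sugars and salts mostly leave near the void, and ion charge control shortens accumulation when the current rises. A twofold change in one compound is modest under those conditions. Any residual shift is likely to be a few tenths of a percent, unless the peak is already near overload, which a diluted injection would reveal.

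The comparison also assumes that you are measuring the same ion structure. The matrix can change ionisation efficiency and the share of formate adduct, but you are following the deprotonated ion, which forms at the same solvent composition in both groups and is desolvated before measurement. Suppression would therefore mainly change its intensity. Drift in gas pressure or temperature is covered by calibrating every run and randomising the order.

You should expect the same collision cross section in watered and droughted plants, within ordinary repeatability of roughly 0.5%, with a larger peak under drought. Go ahead and match to standards run with the same method, using a tolerance of about 1–2% together with accurate mass, retention time and fragments, since positional isomers can have very similar cross sections.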